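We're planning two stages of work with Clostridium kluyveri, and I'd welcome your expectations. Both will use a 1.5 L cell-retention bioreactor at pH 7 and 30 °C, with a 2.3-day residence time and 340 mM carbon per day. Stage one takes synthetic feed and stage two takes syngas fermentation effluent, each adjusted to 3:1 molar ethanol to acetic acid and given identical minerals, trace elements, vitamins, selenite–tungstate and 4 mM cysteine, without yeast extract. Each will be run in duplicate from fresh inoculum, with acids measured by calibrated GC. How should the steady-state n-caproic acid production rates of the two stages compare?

The carbon balance sets the scale for both stages. Taking your loading as 340 mmol carbon per litre per day, the feed contains about 780 mM carbon, or 290 mM ethanol and 100 mM acetate. Chain elongation could yield at most about 53 mM caproate per day, or 120 mM in the broth. At pH 7, less than 1% is undissociated, but total caproate around 100 mM is still inhibitory. Both stages should therefore meet the same substrate and product limits.

Could debris and excreted products make the effluent worse? They would have to slow the cells enough to outweigh the biomass you retain. Acetogen effluent contains mainly ethanol, acetate and spent salts, typically with minor products such as 2,3-butanediol at unthreatening levels. Dissolved carbon monoxide is below roughly 1 mM and readily escapes during handling. Debris could foul your filter, but that is mainly a maintenance issue, and lysed cells may even supply nutrients. With a dilution rate of 0.43 per day, against a maximum growth rate of roughly 2 per day and cell retention besides, there is room for mild inhibition.

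The supply I would check is inorganic carbon, since C. kluyveri takes roughly 30% of its cell carbon from CO2. Growth of roughly 0.2–0.4 g per litre per day needs about 2–5 mM CO2 daily. A synthetic feed with none would be handicapped against effluent carrying some, so confirm that your shared mineral recipe or gas supply provides it. The usual 30 mM or so of bicarbonate is ample. Your vitamins should cover biotin and p-aminobenzoate, making yeast extract unnecessary.

With that standard medium, I expect similar steady-state rates in the two stages, roughly 35–45 mM n-caproic acid per day, or 4–5 g per litre per day, with some butyrate and residual ethanol. Synthetic feed should be a fair predictor of performance on the supplemented effluent.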